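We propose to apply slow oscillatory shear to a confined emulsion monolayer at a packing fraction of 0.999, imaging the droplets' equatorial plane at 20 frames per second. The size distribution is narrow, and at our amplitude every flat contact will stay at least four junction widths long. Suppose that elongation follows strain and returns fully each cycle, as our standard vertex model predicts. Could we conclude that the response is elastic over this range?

I checked whether this inference relies on local changes staying gradual merely because the forcing is gradual. That can fail in dense emulsions, where contacts can collapse suddenly at about one junction width of flat length, for reasons still unknown. A model that waits for junctions to touch then overstates the elastic range.

The discrepancy needs a contact to become short enough to collapse, however, and this proposal has none. At four junction widths or more, all stay well clear of either threshold, and the model never invokes its exchange rule.

The conclusion would be sound. Run the standard model as proposed, plot elongation against strain for loading and unloading, and report an elastic response over the amplitudes tested.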